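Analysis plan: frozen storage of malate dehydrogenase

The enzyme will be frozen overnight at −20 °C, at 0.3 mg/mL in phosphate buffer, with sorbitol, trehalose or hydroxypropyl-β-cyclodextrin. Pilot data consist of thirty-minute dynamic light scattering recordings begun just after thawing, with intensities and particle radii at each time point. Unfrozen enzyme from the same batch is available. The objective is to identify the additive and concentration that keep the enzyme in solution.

The primary endpoint will be the precipitated fraction, 1 − A/A₀, with A the protein absorbance left after ultracentrifugation and A₀ that of never-frozen enzyme. Scattering cannot serve this purpose. Damage precedes the recording and large particles dominate it, so arrested aggregates can give a flat trace with no rescue at all.

Each series will run from 0.1 mM to tens or hundreds of millimolar, continuing well past the dose that flattens the trace. Additives will be ranked by the lowest concentration at which loss is zero within replicate error. This ranking will prevail if scattering disagrees. No concentration will be presumed effective or ineffective.

As a secondary description of aggregate growth, initial rates will be fitted to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the additive-free rate, L the dose and h the steepness. The half-effect dose L₅₀ will not be reported as protective. Stationary radii near a micron from the first reading will be scored as existing aggregates.

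The selected supernatant will undergo sedimentation velocity to check its oligomeric state. Any claim about activity will require a separate assay.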